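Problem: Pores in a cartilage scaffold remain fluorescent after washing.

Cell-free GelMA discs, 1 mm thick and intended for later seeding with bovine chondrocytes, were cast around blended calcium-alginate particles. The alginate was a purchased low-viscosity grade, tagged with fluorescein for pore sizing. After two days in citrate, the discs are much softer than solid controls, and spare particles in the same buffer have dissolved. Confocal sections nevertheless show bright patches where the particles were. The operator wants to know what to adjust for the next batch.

Remake the particles with alginate shortened to about 16 kDa. To do so, keep a 20 mg/mL solution in water covered and stirring at 80 °C for three days, dialyze it against water with a 3.5 kDa membrane, and lyophilize it. Redissolve to 20 mg/mL, gel in 13 mg/mL calcium chloride, blend for 30 seconds and collect by gentle centrifugation. Cast as before, then give the discs 48 hours in 55 mM sodium citrate in PBS at 37 °C and rinse.

The likely cause is that the alginate has dissolved but cannot escape. Citrate only undoes the calcium crosslinks, and purchased chains, which can be near 170 kDa despite the low-viscosity label, are probably too long to pass readily through GelMA. Softness is misleading, since partly emptied discs are about as soft as cleared ones.

Verify the fix by imaging disc centers before and after leaching, with the old alginate as a control. This remedy has not worked equally well in every laboratory, and a dark image cannot exclude traces. Repeat the check whenever you increase thickness or GelMA concentration.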